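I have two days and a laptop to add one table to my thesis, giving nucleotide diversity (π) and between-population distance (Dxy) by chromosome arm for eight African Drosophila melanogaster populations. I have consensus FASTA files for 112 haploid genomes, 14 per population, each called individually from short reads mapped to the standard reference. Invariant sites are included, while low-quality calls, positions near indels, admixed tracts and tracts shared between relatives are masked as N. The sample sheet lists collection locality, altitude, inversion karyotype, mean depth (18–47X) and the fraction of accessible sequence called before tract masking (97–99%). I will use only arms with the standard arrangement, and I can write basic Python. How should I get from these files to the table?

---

Both statistics are averages of pairwise differences divided by sites compared, so what matters is which bases survive into your files. Invariant sites are present, which gives you the right denominator. Admixture, relatedness and inversions are already handled, and long masked tracts mainly cost data, provided each pair has its own denominator.

The earlier step, from reads to calls, is less neutral. A read matching the reference maps easily, while one carrying several differences is more likely to be lost or scored poorly. At 47X, enough usually survive to call the variant. At 18X, that site is more likely to become N or be called as reference. Shallow genomes may therefore look too much like the reference, and so like each other.

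Does calling 97–99% of sites dispose of this? I know that diversity in African melanogaster is somewhat under 1%, so the missing fraction is larger than your signal. If just one in twenty of the extra 2% missing were a variant, you would lose 0.001 from a distance near 0.008. That is only an illustration, but it could rival the differences between your populations. Skipping Ns cannot repair selective loss, and demanding calls in every genome would discard much of your sequence, especially variable regions. I consider this a real risk, mainly if depth differs among populations, and your files can show its size.

On the first day, load one arm at a time as NumPy byte arrays, keeping standard arrangements and adding the reference. For every pair, count positions where both have A, C, G or T, and the mismatches among them. Summed mismatches over summed compared sites gives π for pairs within a population and Dxy for pairs between populations.

On the second, plot each genome's distance to the reference against depth, looking within populations so that geography cannot mimic the trend. If it is flat, report the full table. If it rises, rebuild the table from your saved counts using genomes above the depth where it levels off, or a shared depth band if it never does, giving sample sizes for each entry.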